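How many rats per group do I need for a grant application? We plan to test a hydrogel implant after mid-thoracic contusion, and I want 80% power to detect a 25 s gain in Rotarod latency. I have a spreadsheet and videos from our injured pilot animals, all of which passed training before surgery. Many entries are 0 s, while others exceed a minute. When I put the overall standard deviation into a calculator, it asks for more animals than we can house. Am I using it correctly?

First have someone blinded sort the filmed trials by whether the rat tried, using a definition written beforehand: it grasps with its forepaws and works to stay on. Trying and failing stays at 0 s. Not grasping, letting go without effort or jumping is refusal, with latency blank. Deleting every zero would remove your most impaired animals.

Refusal can affect a third or more of trained rats. If a fraction p refuse independently of ability, scoring them as zero turns mean m into (1 − p)m and variance s² into (1 − p)s² + p(1 − p)m². Your calculator may be reacting largely to that.

Average each rat's attempted trials, and take s across rats. For two-sided 5% significance, you need about 16s²/25² rats per group. Divide by the fraction expected to make any attempt at the final session.

Put the same coding in the proposal, with two rested retries and health and grip checks. Commit to reporting refusals by group and week and reanalyzing them as zeros, since refusal may reflect impairment. The criterion is unvalidated, so use a second rater, and keep open-field scoring primary unless participation is good.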